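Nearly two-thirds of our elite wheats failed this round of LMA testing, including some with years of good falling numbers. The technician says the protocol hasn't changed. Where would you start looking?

I'd start with the raw readings for the checks and blanks, compared with previous rounds. That many failures suggests a shared cause in the assay, scoring or growing conditions, so hold the classifications for now.

High blanks or high readings from stored negative flour point to the assay, usually poor washing, a new reagent lot or overdevelopment. Fresh reagents and a washer check should sort that out. If the raw values look normal, check the plate map and cutoff calculation, since a weak positive standard inflates everything normalised to it.

The quickest experiment is one plate with freshly milled grain from six surprising failures, their original meals, this round's checks and retained high and low samples from a good round. If the old lows now read high, it's the assay. If only the original meals are high, suspect mill carryover and remill. If the fresh grain stays high while the old samples behave, the enzyme is really there, which a Ceralpha assay can confirm.

In that case, look at this round's resistant checks, ideally Hartog or Janz, since Halberd, Maringa and Chinese Spring can express LMA after a summer cool shock. If Hartog or Janz is high too, suspect sprouting from overhead watering, rain or damp storage. Inspect the embryos and assay half grains: sprouting concentrates enzyme at the embryo end, while LMA is spread more evenly. Sprouted material needs regrowing with the heads kept dry.

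If Hartog and Janz are low and susceptible checks unusually high, you probably had a stronger induction. Warm growth before the shock can amplify LMA and reorder lines under an unchanged protocol. This may not hold everywhere, so compare your own summer and winter rounds. Pull the temperature logs and flowering dates, because the same calendar age can also mean a different grain stage in another season. Walk through the run with the technician, asking what was replaced, serviced or moved.

Some failures may well be real. Good field falling numbers can simply mean a line never met cool weather at the sensitive stage, and elite lines often share susceptible parents. If the controls hold up, see whether failures cluster by pedigree, and repeat the induction before discarding anything. Retest lines that fail only in summer at 22–23 °C by day and 15 °C by night, without a shock.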